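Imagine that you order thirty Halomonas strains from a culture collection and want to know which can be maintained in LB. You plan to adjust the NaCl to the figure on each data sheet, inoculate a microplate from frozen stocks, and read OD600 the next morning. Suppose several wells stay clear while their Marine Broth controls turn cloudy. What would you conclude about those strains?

It is tempting to say that LB lacks something they eat. Yet you should expect about six of thirty strains to fail at the data sheet's salt level, mainly Marine Broth strains listed at 5% or under. Give those low-salt failures 8% NaCl, change nothing else, and about three in four will grow. We do not know why they need more salt in LB, but evidently the nutrients were there.

So begin with 80 grams of total NaCl, 10 of tryptone and 5 of yeast extract per litre. Remember that premixed powder usually contributes salt. Preculture in this medium, retain your viability controls, and choose 28 or 37 degrees, whichever is nearer the recommendation. Tomorrow morning is too early to declare failure, so allow frozen stocks fourteen days.

For strains that struggle, drop to 20 grams of NaCl. Those two recipes serve roughly 95% of strains. Confirm each by subculture in the same medium from OD600 0.05, with a matching blank. Even when the sheet says low salt, make your first plate at 8%.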